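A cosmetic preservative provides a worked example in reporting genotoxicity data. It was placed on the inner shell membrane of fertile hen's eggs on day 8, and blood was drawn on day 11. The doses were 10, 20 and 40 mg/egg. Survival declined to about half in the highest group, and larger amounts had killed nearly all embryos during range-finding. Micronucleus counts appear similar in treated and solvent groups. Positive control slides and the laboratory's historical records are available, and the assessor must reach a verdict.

When mortality limits the dose and micronuclei do not increase, first look at where the limit falls. Strong toxicity below 1 mg/egg can conceal a genotoxin by killing embryos at doses too small to yield micronuclei. Such compounds need a newly determined dose range and a single day-9 treatment, with sampling on day 11. This preservative was scorable at 40 mg/egg, far above that region, so its day-8 data are evaluated in the ordinary way.

1. Confirm the design. There should be at least three doses, with solvent and positive controls. The highest should be set by solubility, the 100 mg/egg ceiling or the requirement for 40% viability. Here viability sets it, and survival of about half is sufficient.
2. Confirm that 1,000 erythrocytes were scored from each of six viable eggs in every group.
3. Replace each count x with √x + √(x+1), and calculate group means from the transformed values.
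4. Check validity against historical data on the same scale. The solvent mean may lie no more than two standard deviations above its historical mean. The positive control may lie no more than two standard deviations below its own.
5. Look for a treated mean more than four standard deviations above the historical solvent mean, and run a one-sided umbrella Williams test at P < 0.05. Either can flag an increase, which must then exceed the historical range and be dose-dependent or reproducible.
6. Consider exposure. A substance causing neither toxicity nor micronuclei requires analytical proof, for instance in blood or allantoic fluid. The dose-related mortality here already indicates that the preservative reached the embryos.

If the controls are valid and neither criterion flags an increase, report the preservative as negative in this assay up to 40 mg/egg. There is no reason to spend further eggs on a later application.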